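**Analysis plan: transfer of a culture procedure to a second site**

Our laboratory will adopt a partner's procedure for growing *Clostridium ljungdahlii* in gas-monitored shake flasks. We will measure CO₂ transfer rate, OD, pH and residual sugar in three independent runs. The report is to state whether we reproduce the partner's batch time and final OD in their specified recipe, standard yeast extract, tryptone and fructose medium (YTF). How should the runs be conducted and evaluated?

**Choice of medium.** Standard YTF supplies this organism with too little iron, producing a sustained plateau in metabolic rate while fructose remains. That is misleading when the resulting growth is presented as the best the organism can do. Our question is whether two sites obtain the same performance in one specified recipe, so plain YTF is the correct medium. Adding iron would change the performance we are trying to match.

**Procedure and analysis.**

1. Before starting, we will agree acceptance margins for batch time and final OD with the partner, along with a common definition of the end of the batch.
2. We will prepare the medium exactly as written and record the suppliers and lots of all ingredients.
3. Strain, preculture age, starting OD, fill volume, temperature, shaking and gas flow will follow the partner's procedure. Each run will have its own preculture and duplicate flasks.
4. CO₂ transfer rate will be logged throughout. OD, pH and fructose will be measured on the partner's schedule until the sugar is exhausted, with the photometers checked against a shared turbidity standard.
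5. We will average the duplicates within each run, then calculate the mean and standard deviation across runs for both endpoints.
6. Curves from the two sites will be overlaid. A brief early dip, a later plateau and a falling pH are expected in this recipe and will not be grounds for excluding a flask.
7. Differences between sites will be compared with the agreed margins. Any difference outside them will prompt a review of lots, inoculum and instrument settings.

**Reporting.** All values will be described as the performance of *C. ljungdahlii* in standard YTF under the transferred procedure. We will run the recipe unchanged and accept the transfer if both endpoints fall within their margins.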